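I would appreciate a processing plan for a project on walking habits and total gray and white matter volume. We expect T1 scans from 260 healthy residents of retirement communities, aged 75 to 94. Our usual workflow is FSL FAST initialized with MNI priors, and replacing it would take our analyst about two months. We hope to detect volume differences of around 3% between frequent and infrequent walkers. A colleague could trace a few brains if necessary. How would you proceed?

Your youngest participant will be 75, which affects how firmly I can advise you. In healthy adults up to about 70, MNI initialization agrees with manual labels worse than no priors. Age-matched averages of prior-free segmentations, kept active, do best overall, although their clear advantage over no priors is limited to gray matter. That ranking may well extend to your residents, but two months of work warrants a small check first.

Choose about ten scans spread from 75 to 94, including both kinds of walker. Extract and bias-correct them, then segment each with your usual settings, with no priors, and with published prior-free averages matched to their ages. For the third run, supply the maps with `-A` and the transform with `-a`, and set `-P`. Compare the gray and white matter volumes across runs.

If the differences are trivial beside 3%, keep your workflow and stop there.

If they are larger, have your colleague trace those brains. For each tissue, calculate automatic minus manual volume and the Dice score, 2|A∩B|/(|A|+|B|), where A is the automatic mask and B is the tracing.

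Should the age-matched priors come closest, build your own for ages 75 to 84 and 85 to 94. Start from fresh prior-free partial volume maps, since averaging MNI-seeded ones carries error forward in younger adults and could do so here. In each band, scale pure gray matter to average 100, align rigidly and average. Repeat ANTS registration and averaging at 50×0×0, then 50×50×0, then 50×50×50 iterations until the root mean square difference between templates settles. Warp and average the tissue maps, register them to each resident, and resegment with the same three flags.

Should your usual settings come closest, retain them. If the run without priors matches or beats both alternatives, simply turn off MNI initialization and process all 260 that way.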